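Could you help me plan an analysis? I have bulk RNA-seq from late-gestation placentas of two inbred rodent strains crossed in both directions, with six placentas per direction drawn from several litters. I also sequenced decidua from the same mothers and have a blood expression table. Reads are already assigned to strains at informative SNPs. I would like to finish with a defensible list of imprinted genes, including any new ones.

Use the read counts to nominate genes, and reserve most of your effort for finding which cells produce the maternal candidates.

1. For each autosomal gene, subtract one strain's allele share when paternally inherited from its share when maternally inherited. This is the bias.
2. Calculate r as expression in matched decidua divided by expression in placenta. Among genes expected to be biallelic, bias is approximately c × r, so the slope estimates the maternal contamination c. Subtract c × r from every score.
3. Keep significant, replicated absolute biases of at least 0.4. Remove genes with r above 3 and novel candidates enriched in blood. Retest new maternal calls with your highest c and a stricter cutoff, such as 0.7.
4. Compare the survivors with validated imprinted genes. Be suspicious if the new ones are nearly all maternal and seldom near parent-specific methylation, although some imprinting is independent of methylation.
5. Map each candidate with spatial single-cell data or RNA in situ hybridization, even if it passed every filter. The maternal cells that stay attached during dissection come from a narrow layer against invasive trophoblast. Their specialized transcripts are diluted in whole decidua, so r understates their contribution. Such genes can remain strongly maternal in both crosses while the genome as a whole returns to 50:50. Signal in that layer makes the bulk ratio uninterpretable, even when trophoblast also expresses the gene.
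6. Test fetal bias directly in cultured trophoblast, in allele-resolved cells of verified fetal genotype, or after embryo transfer into genetically distinguishable mothers.

Until that test is done, leave new maternal candidates off the imprinted list. Say that their bias could reflect either maternal interface cells or imprinting. Maternal cells cannot create a paternal bias, so paternal calls escape this problem. Treat the X separately, since rodent trophoblast normally expresses the maternal copy.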